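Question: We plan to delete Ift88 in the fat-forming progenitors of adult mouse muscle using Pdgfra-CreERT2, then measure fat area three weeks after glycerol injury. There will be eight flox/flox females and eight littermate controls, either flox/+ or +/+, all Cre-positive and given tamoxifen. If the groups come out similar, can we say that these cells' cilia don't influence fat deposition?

Best answer: Look at what is being done to the animals that define "normal". Some get a fraction of the treatment, and if that fraction has an effect, the baseline slides toward the treated group. People testing proteins for red cell lysis meet a related problem. Buffer alone can damage more cells than buffer containing harmless protein, so a mildly lytic protein may appear to do nothing.

Your questionable zero is the flox/+ mice, which lose an allele on induction. Similar averages could therefore conceal a real role for cilia. After a heterozygous intercross, these mice make up about two thirds of such controls. If they had half the knockout's phenotype, you would lose a third of the difference and need about 2.25 times as many animals.

In adult muscle stem cells, deleting one Ift88 allele can reduce both ciliation and regeneration, making heterozygotes a partial-loss group. That doesn't establish the same for your progenitors, so check before claiming a negative. Fill the control group with Cre-positive +/+ littermates given tamoxifen, and report flox/+ separately. Compare fat area and the percentage of ciliated progenitors per mouse across all three genotypes, since merely finding some cilia would miss a partial loss.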